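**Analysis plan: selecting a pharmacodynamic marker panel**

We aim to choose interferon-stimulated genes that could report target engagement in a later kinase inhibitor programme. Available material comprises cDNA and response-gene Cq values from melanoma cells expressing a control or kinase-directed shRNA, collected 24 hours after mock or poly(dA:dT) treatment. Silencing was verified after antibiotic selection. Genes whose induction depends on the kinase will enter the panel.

These values arise from cells in which silencing and stimulation act together for a day. Stimulation may replenish the silenced transcript while leaving controls unaffected, making useful markers appear kinase-independent.

Because supporting evidence is preliminary, we will test for this by assaying the kinase in every harvest sample. Residual expression will be calculated per treatment as 2^−(ΔCq_knockdown − ΔCq_control), with ΔCq denoting kinase minus reference Cq. Should it approach 1 after stimulation, no marker will be rejected for a null result, and selection will be repeated in knockout cells.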